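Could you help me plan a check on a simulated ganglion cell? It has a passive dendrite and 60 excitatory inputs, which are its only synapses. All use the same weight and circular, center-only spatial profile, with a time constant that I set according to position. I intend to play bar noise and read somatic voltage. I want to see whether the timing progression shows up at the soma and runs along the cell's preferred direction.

Compute the somatic space-time map with bars perpendicular to the preferred axis, and measure its tilt. Average voltage after bar onset at each position, then fit peak time against position. Slower responses should lie where preferred motion enters.

Such maps can miss selectivity arising from input size, surrounds or inhibition. Your circuit contains none of those mechanisms, because its inputs differ only in excitatory center kinetics, which is what tilt detects. Confirm that the slope agrees between two halves of the run, and use the somatic map as planned.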